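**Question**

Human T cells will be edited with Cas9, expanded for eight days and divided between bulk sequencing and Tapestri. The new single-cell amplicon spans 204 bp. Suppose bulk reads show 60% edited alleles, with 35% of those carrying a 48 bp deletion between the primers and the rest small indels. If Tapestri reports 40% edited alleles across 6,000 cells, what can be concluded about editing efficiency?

**Model answer**

Both figures are proportions taken from a mixture after amplification. When a procedure recovers some sequences less well, their share shrinks, and additional observations only measure the distortion more precisely. In reptile blood surveys, for instance, primers intended for the parasite Hepatozoon can favour a co-infecting relative so strongly that the intended target is missed.

The vulnerable member here is the deletion allele, whose product is only 156 bp. If it is missed and scored as unedited, efficiency will read low, and some cells edited on both chromosomes will be misclassified. Having 6,000 cells offers no protection.

Droplet sequencing of short amplicons can substantially under-report deletions above roughly 40 bp despite intact primer sites. Poor recovery of shortened products is the probable reason, although the evidence is thin. For an unvalidated amplicon, the planning expectation is the small-indel frequency, here 0.60 × 0.65 = 39%. A reported 40% is thus compatible with true editing of 60%, though bulk PCR has biases too.

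Report 40% as editing detected by this assay. Then compare the two indel-length distributions, looking for a deficit confined to the 48 bp deletion, and search raw junction reads and uncalled cells to distinguish library loss from failed calling.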